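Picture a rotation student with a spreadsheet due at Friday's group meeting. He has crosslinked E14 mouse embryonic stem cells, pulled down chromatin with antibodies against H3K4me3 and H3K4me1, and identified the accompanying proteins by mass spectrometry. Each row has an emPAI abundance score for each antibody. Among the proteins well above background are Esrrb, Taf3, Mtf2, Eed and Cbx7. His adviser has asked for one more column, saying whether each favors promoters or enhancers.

He can take the higher score provisionally, but he must mark Mtf2, Eed, Cbx7 and all other Polycomb subunits as unreliable, whichever score wins. Why? A pulldown knows nothing about peak annotations. It samples every fragment a protein sits on. These proteins blanket the surroundings of repressed promoters, where neither H3K4me3 nor H3K4me1 is plentiful. Their scores should therefore almost tie, with PRC2 members such as Mtf2 and Eed slipping into the enhancer column by mistake. Their agreement proves nothing, because they share chromatin. He should annotate those calls as possible repressed-promoter binding.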